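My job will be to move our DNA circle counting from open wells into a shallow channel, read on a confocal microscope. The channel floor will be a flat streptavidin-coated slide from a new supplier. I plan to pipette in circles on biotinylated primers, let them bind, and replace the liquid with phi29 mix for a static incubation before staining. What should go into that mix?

I'll add 15% PEG 4000 before anything starts amplifying. My channel floor is still flat streptavidin, where products in ordinary buffer can smear into dim shapes with several peaks. I could lose some and double-count others. Compaction oligonucleotides would shrink them but might cost me spots, whereas PEG can give roughly one bright dot per bound circle.

That's known for one slide product, so I need to check mine. I'll run a PEG-free channel alongside, image both identically, and withhold absolute counts until I've compared spots with independently measured capture.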